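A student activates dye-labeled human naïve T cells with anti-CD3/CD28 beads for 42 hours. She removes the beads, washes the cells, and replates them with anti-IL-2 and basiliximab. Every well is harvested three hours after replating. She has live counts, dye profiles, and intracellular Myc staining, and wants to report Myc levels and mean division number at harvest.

**1. When does IL-2 blockade compromise division estimates?**

It does so over several days, as deprived cells die before the plateau can be measured reliably. Including about 30 U/mL IL-2 with both blockers then supports survival without prolonging division.

**2. Does that concern apply here?**

No. She harvests after three hours, before deprivation causes appreciable loss, and needs no late estimate.

**3. How should she proceed?**

She should analyze her existing samples normally. She reports Myc in live cells, divides each generation's count by 2^i, and uses those weights to average the generation number, i.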